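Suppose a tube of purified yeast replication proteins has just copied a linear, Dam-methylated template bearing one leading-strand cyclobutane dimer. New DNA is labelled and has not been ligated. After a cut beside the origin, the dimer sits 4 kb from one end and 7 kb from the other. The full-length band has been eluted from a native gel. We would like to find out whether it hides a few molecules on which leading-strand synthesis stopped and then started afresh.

Work from how each molecule was made. Unreplicated template remains fully methylated, so DpnI removes it. Continuous daughters are duplex and cleavable. Re-primed daughters carry a gap of length g, protecting any restriction site lying within it.

If the farthest cut is at distance d, retaining them requires g > d. This suggests minimising d, except that lagging-strand daughters can also survive at d = 20 nucleotides. Few withstand additional cuts out to 85, although g can exceed that. Hence three distinct sites should span roughly 20 to 85, with aliquots receiving the nearest enzyme, the nearest pair, or the whole set. The range is empirical and thinly supported, so check it on your own products.

Both kinds of survivor are duplex far downstream, so only their nascent strands identify them. In a denaturing second dimension, re-priming gives 4 kb and 7 kb minus g, whereas lagging synthesis gives a few hundred nucleotides. Take the least d that leaves only the long pair, and verify that both need the dimer and origin firing. Losing shorter gaps makes the yield an underestimate.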